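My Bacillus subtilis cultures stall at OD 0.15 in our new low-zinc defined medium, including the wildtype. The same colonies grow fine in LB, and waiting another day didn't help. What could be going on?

Most likely the medium lacks something besides zinc, since wildtype B. subtilis scavenges zinc very well. Add 10 µM zinc sulfate to one culture and test these in parallel:

- Other metals may be missing, especially after Chelex. Restore about 1 mM magnesium, 100 µM calcium, and 5 µM each of manganese and iron after treatment.
- Your strain may be an auxotroph. Strain 168 needs tryptophan (50 µg/mL), and LB carryover could explain the initial growth.
- The pH may be high after Chelex, so adjust it to about 7.
- Carbon or nitrogen may be inadequate. Try 0.5% glucose and 0.2% glutamate.

If zinc alone rescues growth, titrate it down and reduce any chelator. If nothing does, start from a proven recipe such as Spizizen medium and change one component at a time.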